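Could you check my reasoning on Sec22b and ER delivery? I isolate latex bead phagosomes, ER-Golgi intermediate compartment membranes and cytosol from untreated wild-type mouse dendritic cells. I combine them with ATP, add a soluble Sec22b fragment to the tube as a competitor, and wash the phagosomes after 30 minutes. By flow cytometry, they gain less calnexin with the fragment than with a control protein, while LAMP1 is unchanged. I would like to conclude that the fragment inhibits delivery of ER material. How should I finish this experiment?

Your reading is reasonable. Sec22b experiments become harder to interpret when living dendritic cells are depleted with shRNA. Those cells can lose the storage endosomes marked by insulin-regulated aminopeptidase (IRAP) and syntaxin 6, which offers a second explanation for poor cross-presentation. Your organelles all come from untreated cells and meet the competitor only after isolation. Both reactions therefore start with the same material, and you measure delivery directly. There is no reason to add an endosome survey.

Finish with the usual controls for a fusion assay.

1. Split each preparation across all conditions, keeping bead numbers and membrane input equal.
2. Titrate the fragment against equimolar control protein in the same buffer.
3. Run reactions on ice, without ATP and without donor membranes to establish background.
4. Use a high-salt wash to reduce signal from membranes that are merely attached.
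5. Gate on single beads, subtract background calnexin fluorescence, and repeat with independent preparations.

If the ATP-dependent gain falls as the dose rises, report that the fragment inhibits delivery of ER material to phagosomes in vitro.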